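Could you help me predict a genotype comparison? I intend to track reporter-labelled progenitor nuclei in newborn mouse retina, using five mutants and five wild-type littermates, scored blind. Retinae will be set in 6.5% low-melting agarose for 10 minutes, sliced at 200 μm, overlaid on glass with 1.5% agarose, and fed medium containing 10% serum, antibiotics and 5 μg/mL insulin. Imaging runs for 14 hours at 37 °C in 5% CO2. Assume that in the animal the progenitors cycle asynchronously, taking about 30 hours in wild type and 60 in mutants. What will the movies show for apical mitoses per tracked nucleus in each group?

Your count responds to how many tracked nuclei reach mitosis during the movie. In an asynchronous population, that is approximately the recording time divided by the cycle length, giving 14/30 for wild type and 14/60 for mutants. You don't need to see a whole cycle in any cell.

The main way to hide that difference would be for slicing and culture to suppress proliferation. Cells at the cut faces will be damaged, but newborn retina keeps cycling well in short-term culture, the agarose is permeable to nutrients, and serum and insulin support the tissue. Many of the cells that divide in your window will also have been in S or G2 at dissection, beyond the point where they need mitogens. A shared slowdown of, say, 20% would lower both counts and preserve the ratio. Erasing it would take near-arrest or a roughly twofold selective effect on one genotype, and nothing here suggests either. Mitoses continuing into the final hours would confirm that the slices held up.

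The denominator could also imitate a slower cycle if the mutant's labelled population included more postmitotic cells, or shift the rates if you tracked only S/G2 nuclei. For cycling progenitors sampled across all phases, as you assume, this doesn't arise. Choose the nuclei in the first frame, away from the cut faces, and don't add daughters to the denominator. If the genotypes really cycled alike, their cumulative mitosis curves would overlap.

I would expect roughly 0.47 apical mitoses per tracked nucleus in wild type and 0.23 in mutants. An excess of young cells in a growing population would bring those nearer 0.38 and 0.18, and lost tracks may trim them further. Both groups should show divisions scattered through the movie, with mutants dividing about half as often.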